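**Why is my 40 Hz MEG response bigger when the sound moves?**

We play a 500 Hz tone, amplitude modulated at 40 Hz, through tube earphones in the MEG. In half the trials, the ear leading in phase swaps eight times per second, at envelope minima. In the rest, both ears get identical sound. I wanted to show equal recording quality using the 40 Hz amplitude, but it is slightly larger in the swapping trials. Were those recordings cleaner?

**Best answer**

Regular swaps evoke a nonsinusoidal response, whose fifth harmonic here lands exactly on 40 Hz. It adds to the envelope response according to phase and may inflate the peak, even though isolated phase changes can suppress it. Your difference therefore does not establish cleaner recordings, and longer epochs cannot separate the components.

Look for swap-related peaks at 32 and 48 Hz, and judge quality from nonharmonic bins. Next time, modulate near 80 Hz, where the harmonics have largely faded. This explanation rests on limited EEG evidence, so check your own sensors.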